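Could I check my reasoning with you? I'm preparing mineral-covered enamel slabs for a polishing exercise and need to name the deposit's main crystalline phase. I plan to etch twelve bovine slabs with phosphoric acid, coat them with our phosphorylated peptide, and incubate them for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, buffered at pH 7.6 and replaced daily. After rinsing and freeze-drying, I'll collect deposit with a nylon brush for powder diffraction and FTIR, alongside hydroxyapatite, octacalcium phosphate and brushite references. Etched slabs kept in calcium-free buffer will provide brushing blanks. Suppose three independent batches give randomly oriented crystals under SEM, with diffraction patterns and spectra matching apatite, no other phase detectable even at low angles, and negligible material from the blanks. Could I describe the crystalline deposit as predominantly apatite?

Diffraction responds to ordered lattices and FTIR to molecular vibrations, and neither reveals where a powder came from. Because enamel is itself apatite, the first concern is that brushing could dislodge fragile etched rods and produce the expected result even if nothing had grown. The etched blanks test this directly. They undergo the same brushing and yield negligible material, so substrate is unlikely to account for enough powder to dominate the pattern. Coated slabs might shed somewhat differently, but nylon is soft, and a few fragments would not overturn an assignment of the main phase.

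Octacalcium phosphate is the most plausible lookalike, since it can form in this solution and shares many reflections with apatite. However, it has a distinctive reflection near 4.7 degrees two-theta with copper radiation, and the low-angle region shows no second phase. Randomly oriented crystals, collected as powder, make it unlikely that alignment has hidden that peak, and the FTIR comparison adds separate support. Brushite would be still easier to recognise. Calcium fluoride is improbable because 1 mg/L NaF supplies roughly 24 micromolar fluoride, too little to saturate this solution.

Amorphous calcium phosphate and bound peptide could contribute mass without giving sharp reflections. That would matter for a statement about the whole deposit, but the proposed wording concerns only its crystalline part. Conversion during preparation is also a small risk, because rinsing and freeze-drying limit further reaction, and three days in warm, mildly alkaline solution with fluoride already favours apatite. Fluoride or carbonate substitution would be hard to quantify here, yet the general name apatite covers both.

None of these risks seriously threatens the claim. Given the supposed results in three independent batches, the crystalline deposit can be described as predominantly apatite with high confidence, and the work can go ahead as planned.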